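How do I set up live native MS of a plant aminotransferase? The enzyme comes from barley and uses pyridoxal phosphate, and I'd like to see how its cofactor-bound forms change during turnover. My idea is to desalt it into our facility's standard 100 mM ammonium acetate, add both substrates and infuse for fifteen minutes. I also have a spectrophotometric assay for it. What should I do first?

Check activity in that spray buffer, since catalysis has to happen there. Ammonium acetate inhibits IscS-driven cluster assembly on *E. coli* IscU, and acetate inhibits some other pyridoxal phosphate enzymes. Yours may be unaffected, but spectra alone could make inhibition look like naturally slow turnover.

Run your assay in ammonium acetate, ammonium formate and your normal buffer, matching pH and concentrations. Keep acetate if it equals the normal buffer. Use formate if it clearly beats acetate. If both lag equally, react in the normal buffer and exchange timed samples into acetate.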